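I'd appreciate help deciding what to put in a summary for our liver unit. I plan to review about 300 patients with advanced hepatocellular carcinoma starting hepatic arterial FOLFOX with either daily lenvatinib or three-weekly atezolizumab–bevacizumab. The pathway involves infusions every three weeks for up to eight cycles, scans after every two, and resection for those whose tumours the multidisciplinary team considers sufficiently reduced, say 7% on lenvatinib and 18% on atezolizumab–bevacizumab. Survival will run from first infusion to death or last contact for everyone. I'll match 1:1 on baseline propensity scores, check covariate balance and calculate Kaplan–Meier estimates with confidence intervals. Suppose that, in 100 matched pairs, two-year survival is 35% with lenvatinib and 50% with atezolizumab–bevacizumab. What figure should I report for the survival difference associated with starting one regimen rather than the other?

My first thought goes to the unequal resection rates, 18% against 7%, since surgery could account for some of the extra survival. But resection follows the starting regimen and depends on the response to it. If one regimen makes more tumours resectable, that is part of the outcome of starting it, and excluding, censoring or adjusting for those patients would distort the comparison. Patients must survive long enough to reach surgery, but that creates no immortal time here, because the groups are defined at first infusion and everyone's clock starts then.

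Next I wonder about who receives each regimen. Bleeding risk from varices can steer patients away from bevacizumab, and liver function, portal vein invasion and treatment year may also differ. Matching and checking balance address these as far as they are recorded. To explain the whole gap, a missed factor that lowered two-year survival by 30 points would need to differ in prevalence by roughly 50 points between groups. That seems unlikely after good matching, although smaller residual confounding is possible, and your wording of an association allows for it.

That leaves the size and precision of the difference. With 100 patients per group, and ignoring censoring and pairing, I get a rough standard error of 7 points and a 95% interval of about 1 to 29 points. Your actual interval should come from the Kaplan–Meier estimates with the pairing respected, for example by bootstrapping pairs, and censoring could widen it to include zero.

I would report a difference of 15 percentage points, with its confidence interval: among 200 matched patients starting hepatic arterial FOLFOX, atezolizumab–bevacizumab was associated with two-year survival of 50%, against 35% with lenvatinib. I would give the resection rates alongside as an outcome of treatment, without adjusting the survival figure for them.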